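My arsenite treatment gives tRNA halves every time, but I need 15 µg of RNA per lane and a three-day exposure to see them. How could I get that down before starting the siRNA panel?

If you're UV crosslinking, switch to EDC on neutral nylon, which often improves small RNA detection severalfold. Use 0.16 M EDC in 0.13 M 1-methylimidazole, pH 8, for one to two hours at 60°C.

Next, improve the probe. Assuming you're using phosphorus-32, label with fresh, high specific activity ATP, hybridise overnight in ULTRAhyb-Oligo and expose to a phosphor screen. Target an abundant 5′ half, such as Gly-GCC, and try an LNA probe if it's still weak.

Test 1, 2.5, 5 and 15 µg of one existing prep on duplicate blots, old method against new, aiming for 5 µg or less overnight.

Unless the panel concerns arsenite or tRNA repair, also try 100 µM menadione for two hours. It can yield more halves by both triggering cleavage and inhibiting RTCB, the ligase that probably reseals them. Results vary between labs, so check yield and viability against arsenite first.

If that falls short, screen the panel by half-specific, adapter-ligation RT-qPCR after T4 PNK treatment, using about 100 ng per sample, and confirm hits by northern.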